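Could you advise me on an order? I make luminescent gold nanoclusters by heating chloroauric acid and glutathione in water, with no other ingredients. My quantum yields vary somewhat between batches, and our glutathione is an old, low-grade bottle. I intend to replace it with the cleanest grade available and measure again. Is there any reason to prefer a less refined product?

Go ahead with the clean grade. Extra refinement can cost brightness when the template is serum albumin, because defatting removes bound fatty acids that improve emission. Your ligand is glutathione, a small peptide with no lipid-binding pockets, so there is nothing of that kind to lose. Prepare fresh solutions from the old and new bottles, and run triplicate syntheses with identical gold concentration, pH and heating. Measure dilute samples at equal ages against one quantum yield standard, then compare the means and scatter to see whether the bottle was responsible.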